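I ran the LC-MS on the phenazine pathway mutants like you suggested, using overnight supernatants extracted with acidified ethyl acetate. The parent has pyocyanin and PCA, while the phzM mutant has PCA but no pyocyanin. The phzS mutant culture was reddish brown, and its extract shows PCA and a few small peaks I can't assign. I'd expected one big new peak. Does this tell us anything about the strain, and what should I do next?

Yes, this is what I'd expect from a real phzS mutant, and the missing peak has two likely causes. First, disrupting phzS can leave almost none of the expected intermediate, 5-methylphenazine-1-carboxylic acid (5MPCA), in overnight Pseudomonas supernatant. That may not hold for every strain or medium, so check yours as below. It is also unstable, giving products that include red, water-soluble aeruginosins. Second, 5MPCA carries a permanent positive charge and mostly stays in the water. Acidified ethyl acetate suits PCA, but was the wrong choice for finding these.

The color and the absence of pyocyanin support a block at PhzS, and the phzM result is also as expected. You haven't yet shown that 5MPCA is present, though. If you kept the aqueous layer, check whether the color stayed there.

Next, grow all three strains and sample in late exponential phase, early stationary phase and overnight. Spin, filter, dilute about fivefold in your starting mobile phase and inject promptly, keeping samples cold and dark. Use positive mode on a C18 column, starting at 2 to 5% acetonitrile with 0.1% formic acid, and take care not to divert early peaks to waste.

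Extract the ion traces at m/z 239.08 for 5MPCA, 254.09 for aeruginosin A, 225.07 for PCA and 211.09 for pyocyanin. Check your existing small peaks for these first, since that costs nothing. A good 5MPCA candidate will be enriched in the phzS mutant and absent from the phzM mutant. Collect MS/MS and UV-visible spectra, then reinject after a few hours at room temperature to see whether it declines. The assignment stays provisional without a standard.

If you find only the 254 ion, that is still indirect evidence that 5MPCA was made. If you find neither, try HILIC for better retention, or a quick aqueous methanol extract of agar beneath fresh colonies. Pyomelanin is a less likely source of the color, and would give a brown precipitate on strong acidification. To settle the strain's identity independently, PCR across the mutation and check that supplying phzS restores pyocyanin.

If you need a 5MPCA source or a positive control, try E. coli expressing phzA-G, phzM and phzS frameshifted at nucleotide 998. Keep that allele, since production may need partly intact PhzS. Grow it overnight in LB at 30 °C under plasmid selection, and confirm the 239.08 ion in unextracted filtrate.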